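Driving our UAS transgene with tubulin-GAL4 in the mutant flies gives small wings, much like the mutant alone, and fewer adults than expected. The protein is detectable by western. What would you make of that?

I'd first suspect that overexpression is harmful. Tubulin-GAL4 is strong and ubiquitous, and too much protein can mimic its loss, for example by titrating binding partners. The missing adults fit that, provided the shortfall exceeds that of the mutant alone.

The quickest test is to drive the transgene in a wild-type background, alongside driver-only and UAS-only controls, counting adults against balancer siblings.

- If wings are small or survival drops, dose is the likely problem. Repeat the rescue at 18 °C to reduce GAL4 activity, or use a weaker driver such as armadillo-GAL4. Nubbin-GAL4 may spare viability but can still overdose the wing.
- If those flies are normal, the protein may be inactive or in the wrong place, which a western won't reveal. Check the sequence, isoform and tag position, and stain wing discs.
- If the construct checks out, a second mutation on the mutant chromosome could cause the phenotype. Test your allele over a deficiency or an independent allele, and attempt rescue there.

I'd set up the 18 °C cross now, since development takes about twice as long. Compare wings within one sex and temperature, in uncrowded vials, as all three affect size. If no condition rescues cleanly, use a genomic construct under the gene's own regulatory sequences.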